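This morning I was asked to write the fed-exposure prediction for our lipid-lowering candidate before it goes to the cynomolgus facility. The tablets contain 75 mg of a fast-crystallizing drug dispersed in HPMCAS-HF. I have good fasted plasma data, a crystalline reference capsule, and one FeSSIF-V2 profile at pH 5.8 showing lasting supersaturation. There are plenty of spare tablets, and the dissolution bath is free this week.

That profile leaves most of the fed monkey's intestinal range, roughly pH 5–6, unexamined. Lower down, HF could stay solid while our drug crystallizes inside it. I will give both formulations five hours at 5.0, 5.5, 5.8 and 6.0, plot concentration over each medium's crystalline solubility, and X-ray the residues. If the tablets lose supersaturation at 5.0–5.5 and contain crystals while the capsule is unchanged, I will flag possibly diminished exposure with a much later peak. Precedent is slim, so I will request a crossover to check.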